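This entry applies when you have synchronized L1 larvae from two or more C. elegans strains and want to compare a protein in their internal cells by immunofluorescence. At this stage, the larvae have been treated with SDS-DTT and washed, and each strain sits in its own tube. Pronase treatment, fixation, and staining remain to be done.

1. Time each digestion separately, because normal-looking strains may need 7 minutes or 15–30. One shared time can leave some impermeable and destroy others.
2. Examine 1–2 µL from every tube every few minutes, since these ranges are only one laboratory's guide.
3. When fragments and single cells start to increase, add 900 µL L-15 with fetal bovine serum. Stopping promptly keeps cells beside their neighbors.
4. Record absent staining as a technical failure if larvae remained whole at 30 minutes, because antibody may not have reached the cells.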